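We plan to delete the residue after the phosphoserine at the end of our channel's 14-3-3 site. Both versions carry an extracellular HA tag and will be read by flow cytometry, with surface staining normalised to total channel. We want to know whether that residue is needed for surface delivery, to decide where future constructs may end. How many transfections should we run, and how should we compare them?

Uneven transfection would worry most people, but your normalisation covers it.

Truncations can mislead when the missing piece has several uses, much as removing lysines to spare a yeast protein from degradation may also spoil its folding. Your deletion can reduce both phosphorylation and 14-3-3 affinity, so a nearly empty cell surface may accompany only a 3- to 23-fold rise in the phosphopeptide's Kd. The error arises when someone assigns the whole defect to binding. You are asking only whether the residue is needed, and either route gives the same answer.

Start with three independent transfections on separate days, each including both constructs and untransfected cells. Compare surface-to-total ratios within each day, treating days as replicates. If delivery falls, keep that residue in your future constructs.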